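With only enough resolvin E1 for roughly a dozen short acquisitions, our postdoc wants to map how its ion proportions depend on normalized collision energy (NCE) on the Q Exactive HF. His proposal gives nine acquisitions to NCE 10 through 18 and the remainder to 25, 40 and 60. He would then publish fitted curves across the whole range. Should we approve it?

He risks spending three quarters of his standard on one spectrum, since lipid mediators' ion proportions on this instrument are often nearly static below about NCE 18. He should first collect around 15 scans apiece at 10, 14, 18, 20 and 24. Differences beyond scatter among the first three justify keeping low settings, whereas agreement among all five means looking higher. Otherwise, he should try concentrating the remaining acquisitions above where change begins. Approve that version, with measurements published for any static range and fitted curves only above it.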